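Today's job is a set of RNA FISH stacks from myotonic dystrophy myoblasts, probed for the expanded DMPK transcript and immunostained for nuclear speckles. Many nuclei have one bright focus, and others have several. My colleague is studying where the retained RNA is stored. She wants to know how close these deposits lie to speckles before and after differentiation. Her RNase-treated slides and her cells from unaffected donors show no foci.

What does each spot have to represent for this analysis to work? If she wanted the location of the mutant allele, I would need DNA FISH in the same nuclei. Even a lone, compact RNA focus can sit well away from the gene that made it, and its appearance would give me no warning.

Her question, though, concerns the stored RNA, which is exactly what the probe detects. A deposit far from DMPK is as valid an observation as one beside it. Her controls support the identity of the signal, so I can work with these stacks as they are.

I will segment foci and speckles in 3D, correct any offset between channels, and measure from each focus centre to the nearest speckle surface. For comparison, I will place random points in the same nuclei, excluding nucleoli, because crowded speckles make short distances likely by chance. I will summarize by nucleus and then by culture, so that cells with many foci do not dominate. The figure will show the distance from DMPK RNA foci to speckles at each stage.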